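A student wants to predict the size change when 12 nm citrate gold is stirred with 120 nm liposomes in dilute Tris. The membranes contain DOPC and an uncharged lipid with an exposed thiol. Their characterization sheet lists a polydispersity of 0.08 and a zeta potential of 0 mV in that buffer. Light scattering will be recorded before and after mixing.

Bonding requires contact, whose frequency falls roughly as exp(−U/kT), where U is the repulsive barrier and kT is thermal energy. An anionic thiol lipid such as DPSH makes U large for citrate gold, so those vesicles must first be made positive. These membranes are neutral, so that barrier is absent and direct mixing is appropriate.

Bound particles of diameter d extend a vesicle of diameter D on both sides, giving approximately D + 2d, or 144 nm. Stir for two hours and look for a Z-average of that order, without free gold or aggregate peaks. Agreement does not establish complete coverage.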